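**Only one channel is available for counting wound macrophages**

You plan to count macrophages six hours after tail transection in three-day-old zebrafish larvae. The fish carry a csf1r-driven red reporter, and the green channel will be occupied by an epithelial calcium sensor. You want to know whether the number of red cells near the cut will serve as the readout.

One channel is sufficient here. A second is normally needed with mpeg1:mCherry, which also labels some neutrophils at tail wounds and so inflates macrophage counts. With that line, you would add a green neutrophil reporter and treat evenly double-colored cells as neutrophils. Your red label is driven by csf1r, and it does not overlap with the neutrophil label at these wounds, so there is nothing to subtract. Keep green for the sensor, take stacks through the tail, and count every red cell within a consistent wound region as a macrophage.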